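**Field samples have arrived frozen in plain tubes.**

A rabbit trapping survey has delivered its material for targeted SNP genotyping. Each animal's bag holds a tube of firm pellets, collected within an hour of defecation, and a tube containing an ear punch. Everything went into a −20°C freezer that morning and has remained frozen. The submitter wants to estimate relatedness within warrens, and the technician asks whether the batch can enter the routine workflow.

Process the batch routinely, using the ear punches. Dry freezing is a concern when pellets must supply the animal's DNA, since shaving them afterwards can lose most loci. Such projects should shake fresh pellets in lysis buffer and freeze the liquid. Here every rabbit has a tissue sample, which is rich in its own DNA and keeps well frozen. Digest each punch with proteinase K, purify with a standard tissue kit and run the panel with the usual controls and call-rate filter. No new collection is needed.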